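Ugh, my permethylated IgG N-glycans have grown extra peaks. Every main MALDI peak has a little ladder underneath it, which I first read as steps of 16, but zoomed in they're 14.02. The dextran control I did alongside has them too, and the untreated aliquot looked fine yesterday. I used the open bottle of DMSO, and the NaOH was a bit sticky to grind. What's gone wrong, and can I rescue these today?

This is undermethylation: each 14.02 step below the main peak is one missing methyl group. The dextran points to the reagents, and you can usually rescue the samples today by permethylating again.

- Damp NaOH is likeliest, given the stickiness. Grind pellets from a fresh container quickly and get them straight under DMSO.
- Wet DMSO probably contributed, so open a new anhydrous bottle.
- Old or insufficient methyl iodide is the next suspect if dry reagents don't fix it.

Dry the extracted samples completely. Add about 200 µL of fresh NaOH/DMSO slurry and 100 µL of methyl iodide in the fume hood, then shake vigorously for 20 to 30 minutes at room temperature. Quench on ice with water, extract into chloroform or dichloromethane, and wash with water until the washes are neutral. Dry and respot, allowing two to three hours overall.

Try the dextran first, or run it alongside half of each sample if time is tight. If its ladder disappears, treat the rest. If it persists, replace the methyl iodide before committing more material. Your untreated aliquot is the fallback.

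Don't quantify from the current spectra, since the ladders split the signal unevenly between glycans.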